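Load bacteria with radioactive zinc, flood them with ordinary zinc, and you can watch the label leave. But make that flood strong enough to hamper growth, and label can leave more slowly, possibly because the cells are inhibited or the tracer is diluted inside them.

Or take blood vessel cells secreting von Willebrand factor. An antibody added to mark the exit sites traps this protein there. Combine it with an actin-disrupting drug, and secretory granules fuse with one another far more often, probably because membrane retrieval stalls. The drug alone does little.

In both cases, the means of observation helps to produce the result.

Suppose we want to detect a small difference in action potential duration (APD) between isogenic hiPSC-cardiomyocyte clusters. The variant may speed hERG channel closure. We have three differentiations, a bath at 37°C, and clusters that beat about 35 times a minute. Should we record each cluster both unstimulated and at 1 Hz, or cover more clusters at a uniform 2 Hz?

Notice that the second design never sees the system left alone. Treating groups identically does not cancel an intervention that affects them differently. Our stimulus corresponds to the antibody, although here the interaction can subtract an effect. Variant clusters probably drift to a more depolarised voltage before firing, and a stimulus gets in first. Our rate corresponds to the zinc dose: push it, and long-APD clusters stop following and drop out. Both errors make the lines look alike.

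Choose the first design. Unlike the zinc flood, pacing can be omitted entirely, and even 1 Hz can mask the difference. Record one to two minutes without stimuli or holding current, measuring APD, take-off voltage, upstroke velocity and cycle length. Then pace at 1 Hz, reporting the fraction captured. Prespecify spontaneous and paced APD at 90% repolarisation as endpoints, and correct for two tests.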